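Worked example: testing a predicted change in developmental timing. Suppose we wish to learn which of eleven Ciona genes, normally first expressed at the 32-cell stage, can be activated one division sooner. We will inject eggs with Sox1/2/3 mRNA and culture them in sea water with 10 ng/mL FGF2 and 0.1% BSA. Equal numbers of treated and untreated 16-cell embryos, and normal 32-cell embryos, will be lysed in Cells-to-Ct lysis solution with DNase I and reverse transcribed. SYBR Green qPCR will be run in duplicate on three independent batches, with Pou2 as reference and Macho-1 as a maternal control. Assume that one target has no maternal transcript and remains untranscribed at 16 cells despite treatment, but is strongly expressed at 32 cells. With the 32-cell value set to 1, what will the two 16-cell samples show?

SYBR Green reports any double-stranded product, so the question is what could amplify when your target's RNA is absent. The obvious candidate is genomic DNA, since a silent gene is still present in every nucleus. However, a 16-cell embryo carries only about 32 to 64 copies, against roughly thousands of transcripts for a strongly expressed gene, and DNase should remove most of those copies. To look like early activation, DNA would need both to survive digestion and to be much more abundant in treated embryos, which is unlikely at the same stage. Primer dimers could also give a late signal, but melt curves and reactions without reverse transcriptase will identify both backgrounds.

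Could normalisation create a difference? Pou2 is supplied maternally and should be similar across equal numbers of these early embryos, with Macho-1 providing a cross-check. Even a twofold shift would leave a trace signal tiny.

Both treated and untreated 16-cell samples should therefore read at or near zero beside the 32-cell value of 1, with either no amplification or very late Ct values, while Pou2 and Macho-1 amplify normally. Any ratio between those two trace values would be background variation and would not indicate induction.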